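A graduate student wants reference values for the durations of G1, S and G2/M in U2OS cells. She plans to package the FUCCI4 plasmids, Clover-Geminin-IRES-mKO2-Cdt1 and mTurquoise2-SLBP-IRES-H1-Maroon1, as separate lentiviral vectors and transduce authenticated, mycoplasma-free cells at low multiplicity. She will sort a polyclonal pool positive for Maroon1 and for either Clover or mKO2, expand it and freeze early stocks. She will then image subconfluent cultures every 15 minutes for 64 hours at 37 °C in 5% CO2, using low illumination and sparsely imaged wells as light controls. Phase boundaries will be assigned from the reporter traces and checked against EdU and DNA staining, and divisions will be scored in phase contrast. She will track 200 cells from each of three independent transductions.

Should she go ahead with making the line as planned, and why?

Reference durations are useful only if the labeled cells cycle like ordinary U2OS cells, so the four added proteins deserve a close look. The Geminin, Cdt1 and SLBP reporters are fragments chosen to keep their timed degradation while omitting the main activities of the parent proteins. The Cdt1 fragment, for example, is not expected to license extra replication.

H1-Maroon1 is different because it contains a whole linker histone, H1.0. It reveals mitotic chromosomes by binding chromatin, and extra linker histone can compact that chromatin, alter transcription and impede replication. It therefore risks lengthening G1 or S, the very quantities she wants. Low multiplicity limits the dose but does not guarantee a harmless one, and sorting on a fairly dim far-red protein may favor cells that express more of it.

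Would her controls reveal this? The sparsely imaged wells test for light damage, but they contain the same histone. EdU and DNA staining can confirm that the colors change at the right boundaries, yet a prolonged phase would still be correctly labeled. Polyclonal pools average out insertion effects, and three transductions establish reproducibility, but all three would share any histone effect. She could thus obtain 600 accurate records of a slightly altered cycle.

Now consider what she gains for that risk. The histone marker separates G2 from mitosis, whereas she wants G2/M as one interval and already scores division in phase contrast. The other three reporters provide the G1/S and S/G2 boundaries. Maroon1 remains useful for sorting and tracking, but neither task requires it to be attached to a histone.

She should therefore change the second vector before making the line, replacing H1-Maroon1 with Maroon1 carrying a nuclear localization signal, and keep the rest of the plan. As one precaution, she should compare the finished pools with untransduced cells for doubling time and EdU/DNA phase fractions. It is uncertain how much the histone would slow her cells, but I am fairly confident that it offers too little here to justify building it into a reference line.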